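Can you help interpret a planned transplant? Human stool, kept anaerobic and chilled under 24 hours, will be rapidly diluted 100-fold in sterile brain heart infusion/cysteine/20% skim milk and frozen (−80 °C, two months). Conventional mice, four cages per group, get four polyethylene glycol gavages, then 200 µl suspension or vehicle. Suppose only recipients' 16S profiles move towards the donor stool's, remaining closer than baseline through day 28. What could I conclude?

If I imagine concluding that donor bacteria had engrafted and being wrong, I need something that the vehicle group would miss. That group covers the lavage, the medium and drift over time, so I work back to what only the recipients received: the stored stool suspension.

Could dilution and freezing have distorted it? Brain heart infusion can favour fast growers, but that takes time and warmth, which chilled stool rapidly diluted and frozen hardly gets. Cysteine limits oxidation, skim milk protects cells during freezing, and two months at −80 °C is ordinary storage. Each dose contains about 2 mg of stool, or very roughly a hundred million bacteria, so even a tenfold loss would leave common taxa well represented. Some rare or fragile members may disappear. However, the comparison is with the donor stool itself, so serious distortion would tend to weaken the resemblance. I can't see it manufacturing the result described.

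Could I be reading DNA from dead donor cells? The vehicle wouldn't reveal that either, and it could matter for the first day or two. But mouse gut transit takes hours, and even with coprophagy, nonreplicating material would be diluted away long before day 28. A donor signal lasting that long requires growth. Finding donor sequence variants in late samples that were absent at baseline and in controls would show which organisms were responsible.

I would conclude that the frozen preparation, given after polyethylene glycol cleansing, shifted these conventional mice's microbiota towards the donor's for at least four weeks, most plausibly through engraftment of part of the donor community. Being closer than baseline doesn't imply complete replacement or transfer of donor functions, but the sustained transplant effect stands, and I see no reason to change the preparation.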